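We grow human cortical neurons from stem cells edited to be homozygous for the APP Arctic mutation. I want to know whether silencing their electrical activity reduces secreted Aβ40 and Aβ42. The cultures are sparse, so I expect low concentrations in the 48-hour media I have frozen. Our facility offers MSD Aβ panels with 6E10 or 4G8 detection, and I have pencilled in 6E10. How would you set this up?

Test one pool of your conditioned medium on both kits before choosing. Arctic sits inside the 4G8 epitope, which makes 6E10 look safer, but an altered epitope may still bind, and background and peptide truncation also affect sensitivity. In young Arctic knock-in mouse brain, 4G8 is said to be the more sensitive option. The evidence is thin and may not carry over to medium.

1. Include silenced cultures in the pool, since they may contain the least Aβ.
2. Run it neat and in twofold dilutions, with unused medium as a blank and standards in matching medium.
3. Spike some aliquots with known amounts of peptide to check recovery.
4. For Aβ40 and Aβ42 separately, find the greatest dilution that remains quantifiable with good linearity and recovery. Use the kit that reaches further.
5. Express silenced cultures relative to untreated ones, and also give Aβ42/Aβ40.

The winning kit could still underestimate mutant peptide. A constant bias cancels in fold changes within your homozygous line, but absolute concentrations need synthetic Arctic calibrators.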